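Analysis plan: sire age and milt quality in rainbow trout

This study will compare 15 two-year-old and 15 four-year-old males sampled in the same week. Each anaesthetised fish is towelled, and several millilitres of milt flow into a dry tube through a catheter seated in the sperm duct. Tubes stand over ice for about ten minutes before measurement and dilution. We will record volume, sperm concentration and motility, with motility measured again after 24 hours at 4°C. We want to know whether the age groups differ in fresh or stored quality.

A wait before dilution is damaging when urine has mixed with milt, because it can activate sperm prematurely. In fish such as Senegalese sole, where urine can hardly be excluded, that is the reason for collecting directly into extender. Here the catheter takes milt from within the sperm duct and bypasses the urine. Trout sperm remain inactive in their own seminal plasma, so dry collection stands, and the measurements will be analysed in the ordinary way.

1. Milt volume will be read directly from the tube. An aliquot will then be diluted in trout extender at one fixed ratio for all males.
2. Sperm will be counted in a haemocytometer. The concentration in the counted suspension will be multiplied by its overall dilution factor, which is total volume divided by milt volume.
3. An observer unaware of age will record motility ten seconds after activation, using the same medium and temperature throughout. The two groups will be processed in mixed order.
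4. Three separate activations will be averaged to give one value per male at each time. The male is the unit of analysis.
5. The primary result will be the difference between groups in mean fresh motility, with a 95% confidence interval from Welch's method. Individual values will be plotted to check for skew and outliers.
6. Volume and concentration will be compared in the same way as secondary outcomes, on a log scale if strongly skewed.
7. For stored samples, we will report the proportion still motile and the motility among those. We will also compare the groups on each male's change from baseline.
8. Samples will be excluded only for documented handling failures, such as tank water entering a tube. Low motility alone will remain in the data.

No correction for the brief wait over ice is planned.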